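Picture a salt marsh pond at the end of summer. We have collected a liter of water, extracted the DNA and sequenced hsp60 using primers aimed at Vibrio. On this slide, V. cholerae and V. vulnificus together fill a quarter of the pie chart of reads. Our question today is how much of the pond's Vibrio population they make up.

Your first thought should be "probably less, perhaps half that much." These two tend to be overcounted. Each carries hsp60 twice, once on each chromosome, and the primers may favor them too. Those causes have not been disentangled, and other protocols could behave differently, so measure your own bias.

Count cells of the main species, mix them equally, and run the entire workflow. Read share over cell share gives each species' efficiency. Divide every slice by its efficiency, then rescale the pie. Trust it once the same arithmetic recovers deliberately unequal mixtures.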